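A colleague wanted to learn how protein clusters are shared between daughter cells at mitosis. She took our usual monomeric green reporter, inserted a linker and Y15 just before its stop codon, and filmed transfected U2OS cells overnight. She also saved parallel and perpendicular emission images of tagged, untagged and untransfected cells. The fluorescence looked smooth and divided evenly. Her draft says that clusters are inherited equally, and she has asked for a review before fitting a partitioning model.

The model has to wait, because these cells may contain few clusters. Her protein ends in Y15, a position where the tag can assemble poorly, and unassembled protein would also divide evenly. She should build start, Y15, glycine linker, reporter, stop, or insert HA between the existing tag and the stop codon. Support for this fix is narrow and its mechanism is unknown, so she should run both beside her original at similar expression.

Smooth fluorescence cannot settle the matter, even after recloning. Visible puncta seem to depend on the cargo binding to itself, and a monomer may form clusters too small to resolve. She should subtract untransfected background from each polarization channel and compute r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), where I∥ and I⊥ are the parallel and perpendicular intensities and G corrects detector bias. A fall toward half the untagged value supports clustering, which pelleting lysates can confirm. An unchanged value points to failed assembly.

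If her model needs countable objects, she should use N-terminally tagged tetrameric Azami-Green.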